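Seeing simulated glucose bind water too weakly, you might decide that the whole model, AMOEBA, is poor. Look instead at one customary adjustment, which shrinks part of each hydroxyl's charge description. It was tuned on small alcohols. Omit it, and dilute glucose comes closer to the commonly used, though uncertain, experimental value.

Now take an antibody assay for egg in biscuits. A recovery factor measured with plenty of egg can understate traces, because a smaller proportion is detected there. We don't know why, and tight replicates give no warning. Twice, then, a correction valid for one class has been treated as universal.

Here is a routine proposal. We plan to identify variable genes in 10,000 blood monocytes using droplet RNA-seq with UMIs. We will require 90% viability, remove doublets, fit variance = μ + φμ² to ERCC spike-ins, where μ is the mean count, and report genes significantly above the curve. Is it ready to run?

Ask whose property φ is. Like the alcohol adjustment and the recovery factor, it describes the reference, and we are handing it to monocyte genes. As it happens, spike-ins can be far noisier than endogenous transcripts, and the cause is unsettled. Just 0.1 of unwarranted φ doubles the baseline at ten counts per cell. We would call variable genes quiet.

So amend the analysis first. Allow for droplet totals, and endogenous technical noise can be almost exactly Poisson. Delete the spike-ins, and call each cell's remaining total N. For counts k across n cells, compute M = Σk/ΣN and V = ΣN(k/N − M)²/(n − 1). Your baseline is V = M, with nothing fitted. This hasn't held in every laboratory, so add a control with identical RNA solution in every droplet, and see whether its genes follow that line.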